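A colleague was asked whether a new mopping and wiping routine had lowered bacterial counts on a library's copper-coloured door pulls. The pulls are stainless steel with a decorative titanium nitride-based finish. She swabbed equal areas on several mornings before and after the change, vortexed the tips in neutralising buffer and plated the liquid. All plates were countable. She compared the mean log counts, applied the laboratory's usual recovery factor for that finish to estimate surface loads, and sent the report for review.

Check first what the bacteria were actually touching. Here it was an inert finish on steel, so her analysis can stand.

The concern would arise with exposed copper. That metal appears to leave injured cells which can recover on a contact plate but do not survive swabbing and elution. Contact counts can then exceed swab counts by 100–1,000 times, and recovery factors borrowed from inert surfaces become misleading. These pulls share only copper's colour. They cannot cause copper injury, and her recovery factor belongs to the surface she sampled.

She should finish in the ordinary way. Divide each count by the fraction of liquid plated, the area swabbed and the recovery fraction to obtain colony-forming units per square centimetre. Then calculate the reduction as mean log10(load before) − mean log10(load after), with a confidence interval that reflects variation between mornings. A constant recovery factor cancels in this difference.

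The report should state that swabs were used throughout. It needs no additional contact plating, and applying a copper multiplier would only introduce error.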